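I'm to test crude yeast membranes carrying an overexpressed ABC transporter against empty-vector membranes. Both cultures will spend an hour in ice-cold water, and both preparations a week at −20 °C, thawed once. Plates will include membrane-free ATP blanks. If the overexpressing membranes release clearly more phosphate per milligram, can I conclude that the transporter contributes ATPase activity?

Spontaneous ATP breakdown is the obvious worry, but the blanks account for it. Then there's the freezing, since routine temperature steps can erase delicate activities. Heating a digest of milk lactoferrin, for example, can sap its antibacterial effect.

That misleads when the erased activity is the one wanted. Starvation takes about 80% from the proton pump Pma1, and frozen storage about half, potentially leaving only oligomycin-sensitive background. Measuring Pma1 would require fresh membranes and that background subtracted.

My target is the transporter, however, so suppressing Pma1 helps. Any transporter activity lost in storage would only shrink a positive result. I'll starve and freeze as planned, subtract the identically handled empty-vector rate, and attribute a clear excess to the transporter.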